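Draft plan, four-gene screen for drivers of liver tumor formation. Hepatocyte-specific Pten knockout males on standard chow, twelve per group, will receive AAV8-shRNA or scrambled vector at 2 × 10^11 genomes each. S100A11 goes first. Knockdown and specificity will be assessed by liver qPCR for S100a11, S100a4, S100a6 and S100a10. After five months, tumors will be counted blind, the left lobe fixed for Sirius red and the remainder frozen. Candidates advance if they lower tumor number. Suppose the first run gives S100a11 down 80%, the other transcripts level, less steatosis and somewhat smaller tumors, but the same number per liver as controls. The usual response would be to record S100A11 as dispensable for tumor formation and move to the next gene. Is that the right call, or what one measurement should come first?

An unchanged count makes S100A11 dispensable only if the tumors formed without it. It also requires that the treatment did nothing else to push the count back up. An 80% reduction supports the first condition in bulk liver, although dividing cells can lose the vector. For the second I have only three level transcripts, which cannot tell me how much of each protein remains.

Logic alone gives me no reason to rank that gap first or to suspect one relative. My only grounds are experimental results, so far limited, indicating that prolonged S100A11 knockdown can lower S100A10 protein while its message looks normal, and that fatty livers short of S100A10 develop more tumors. Protection from losing one protein could therefore be offset by losing the other. That offset is unproven, and findings on S100A10 vary between labs, so I should test for the loss here.

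The frozen tissue makes this a few days' work. Before recording a verdict, I would blot treated and scrambled-vector livers for S100A10, using a paralog-specific antibody. If it has fallen, S100A11 stays on the list, and the next run gains an S100A10-only knockdown group with similar depletion to show what that loss does alone. If it is level, I would move on, reporting that this treatment did not lower tumor number, since residual or regained S100A11 still makes "dispensable" too strong.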